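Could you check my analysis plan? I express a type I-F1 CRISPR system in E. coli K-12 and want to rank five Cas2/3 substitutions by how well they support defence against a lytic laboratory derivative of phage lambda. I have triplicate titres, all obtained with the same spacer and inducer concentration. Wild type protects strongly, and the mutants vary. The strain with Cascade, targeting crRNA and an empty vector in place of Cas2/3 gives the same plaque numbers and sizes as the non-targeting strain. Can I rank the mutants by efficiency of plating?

Yes, efficiency of plating suits this experiment. Plaques mislead about Cas2/3 when Cascade binding is enough to stop the phage, as can happen with type I-F1 Cascade and M13. Even a dead enzyme then appears to protect. Your empty-vector strain settles that question, because it has targeting Cascade and remains fully sensitive. The protection you see requires Cas2/3.

1. Calculate each titre as plaques divided by the product of the volume plated and the dilution, written as a fraction.
2. Divide the titre on each targeting strain by the non-targeting titre from the same replicate. Lower values mean stronger defence.
3. Compare the log-transformed ratios with wild type, treating mutants as tied when their differences fall within replicate scatter. Where no plaques appear, report the detection limit.
4. Check protein levels for weak mutants before attributing their defects to catalysis.

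Report the ranking as Cas2/3 function in defence against this phage. You need no replacement assay. If you later change the phage, spacer or induction, include the empty-vector strain again.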